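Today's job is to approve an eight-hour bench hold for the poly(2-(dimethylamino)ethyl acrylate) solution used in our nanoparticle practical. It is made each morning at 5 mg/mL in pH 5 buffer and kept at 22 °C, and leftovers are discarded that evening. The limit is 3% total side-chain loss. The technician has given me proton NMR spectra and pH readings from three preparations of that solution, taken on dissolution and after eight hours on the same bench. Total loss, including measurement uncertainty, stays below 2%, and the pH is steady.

My first thought is that this polymer can make shelf-life calculations go badly wrong. Its hydrolysis slows much less with acidification than bulk hydroxide suggests, and a fast first phase gives way to a slower one. That matters when someone converts a pH 7.4 rate to pH 5, or uses an average over weeks to predict the first few hours.

Is either happening here? The spectra come from the actual solution, at its storage pH and temperature, and they end at exactly the hold time requested. Whatever happened during the fast phase is already included in the final reading. Nothing is being extrapolated, so separate rate constants would not change my decision.

I only need the ordinary comparison with the specification. Total loss includes what was present on dissolution, and its upper bound is below the permitted 3%. Released side chains only accumulate, so earlier times are covered too.

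I will approve eight hours and record the buffer, concentration and temperature with the approval. A request to keep the solution for several days would need new measurements.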